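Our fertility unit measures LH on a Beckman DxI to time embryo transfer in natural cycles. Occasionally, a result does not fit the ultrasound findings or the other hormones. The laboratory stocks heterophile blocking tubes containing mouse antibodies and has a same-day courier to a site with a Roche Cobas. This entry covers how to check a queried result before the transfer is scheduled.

The mouse antibodies matter here, because Beckman's LH particles carry goat anti-mouse complexes. Probably through that interaction, blocking can raise apparent LH 2- to 40-fold in a minority of sera while barely affecting the rest. Simply blocking and repeating could therefore mimic an ovulatory surge.

1. Send untreated serum to Roche first, because this gives an independent result without added blocker.
2. If you use the tubes, test treated and untreated aliquots on both systems, because the artifact largely spares Roche.
3. Include several interference-free sera, because the effect is sporadic and evidence in adults is sparse.
4. Calculate treated/untreated ratios and flag changes exceeding 2.8 times the replicate coefficient of variation, since smaller shifts may be noise.
5. Never report or schedule from a rise seen only on Beckman, because the tube probably produced it.
6. Read a fall into agreement as likely interference, allowing for the bias between routine untreated pairs, since the platforms normally differ somewhat.
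7. Refer unresolved disagreements to the manufacturer, because interference against goat antibodies or alkaline phosphatase may need other blockers.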